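A modest change in total gelatin digestion is easily misread as a modest change everywhere. Cells make holes both beneath themselves and far away, the latter probably through protease shed in vesicles, and distant holes can change much more. Any total understates its most responsive component.

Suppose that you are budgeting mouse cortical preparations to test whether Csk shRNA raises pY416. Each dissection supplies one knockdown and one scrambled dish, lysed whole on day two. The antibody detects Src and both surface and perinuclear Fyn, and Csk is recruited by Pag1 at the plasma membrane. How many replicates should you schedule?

That depends on what you sample. Membrane kinase, like distant digestion, is the responsive component, and internal kinase probably dilutes it. Even many lysate replicates could miss the local activation that Csk knockdown produces. Since a blot cannot be divided by location as an image can, separate the material first.

1. Label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then quench with glycine.
2. Lyse in 1% Triton with phosphatase inhibitors, omitting SDS to keep kinases on surface proteins.
3. Reserve input, capture on streptavidin, and calculate pull-down over input pY416.
4. Divide each knockdown ratio by its control ratio, and test against one.
5. Budget provisionally for about nine pairs, and set the final number from a pilot.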